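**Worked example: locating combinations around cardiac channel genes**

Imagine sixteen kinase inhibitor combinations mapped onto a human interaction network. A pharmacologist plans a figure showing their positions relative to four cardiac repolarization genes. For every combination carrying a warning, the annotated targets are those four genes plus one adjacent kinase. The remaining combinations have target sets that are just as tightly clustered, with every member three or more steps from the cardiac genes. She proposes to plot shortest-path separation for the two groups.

First ask whether the ordering could be reversed. That happens in collections dominated by kinase inhibitors and taxanes on STRING, where synergistic pairs without warnings lie closer than antagonistic pairs with warnings to disease and toxicity genes alike in most cancers. Such comparisons call for propagation followed by enrichment.

In this example, the target positions settle the matter. For targets A and module B, separation is

s = d(A,B) − [d(A,A) + d(B,B)]/2.

Here d(A,B) averages each gene's distance to the nearest member of the opposite set, and each internal term averages distances to the nearest other member of the same set.

For a combination with a warning, the shared genes contribute zero and the adjacent kinase contributes one, so d(A,B) is well below one. For any other combination, it is at least three. The module is fixed and the target sets are equally tight, so the same amount is subtracted in both groups. The combinations with warnings necessarily have lower separation.

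She should draw the proposed figure and read lower values as greater closeness to the cardiac module.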